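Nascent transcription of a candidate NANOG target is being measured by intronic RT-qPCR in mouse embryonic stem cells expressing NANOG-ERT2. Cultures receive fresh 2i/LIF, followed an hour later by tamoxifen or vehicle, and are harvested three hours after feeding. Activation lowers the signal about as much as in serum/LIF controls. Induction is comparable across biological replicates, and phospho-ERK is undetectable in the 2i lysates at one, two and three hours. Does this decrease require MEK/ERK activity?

First place the assay on a clock that starts at feeding. It runs from hour one to hour three, and only signalling up to harvest can affect the RNA collected.

Trouble with 2i arises in longer experiments. CHIR99021 allows phospho-ERK to recover from about hour eight despite PD0325901, so overnight responses need testing with PD0325901 alone in serum/LIF. This harvest falls within the initial four hours or so of suppression. Laboratories report differing behaviour, so check the timing against your own blots. Here they already cover the interval, and the ordinary calculation applies.

Let B be the normalised transcript level with vehicle in a given medium. If NANOG removes a fraction R, the induced level is I = B(1 − R). Rearranging gives R = 1 − I/B, which cancels that medium's baseline. Compute R for each replicate pair and compare media.

A requirement for ERK would push R towards zero in 2i. Since R is similar in both media, conclude that this early decrease does not need ongoing MEK/ERK activity.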